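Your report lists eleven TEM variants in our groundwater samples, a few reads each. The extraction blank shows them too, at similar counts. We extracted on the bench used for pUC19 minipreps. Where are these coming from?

Almost certainly from pUC19. Its ampicillin resistance marker is a blaTEM gene, minipreps leave plenty of plasmid on benches and pipettes, and similar counts in the blank point to contamination during processing. The eleven variants are probably one sequence. TEM alleles differ by only a few bases, so short reads get scattered among nearly identical references. These hits should not be reported as groundwater detections.

The quickest check is to map the samples and blank against the whole pUC19 sequence, alongside a natural TEM context such as Tn3. Reads across the vector backbone, especially the cloning site or engineered junctions, would confirm vector DNA. Pool the reads if coverage is thin, since finding no junction among a handful tells you little.

The next possibility is reagent contamination, because recombinant enzymes can carry TEM DNA from their expression plasmids. A water control introduced at library preparation would also be positive in that case, and the fix is another lot or supplier. If plasmid or TEM-rich libraries shared the sequencing run, ask about index hopping too, which unique dual indexes largely remove.

For the current data, collapse the variants into one blaTEM entry and mark it as indistinguishable from the blank. Don't subtract counts this small. Check your other hits against the blank as well, particularly any other selection markers used at that bench. Well-supported genes absent from it should still be usable.

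Next time, extract away from the plasmid work with dedicated pipettes, filter tips and unopened reagents. Clean surfaces with fresh 10% household bleach for ten minutes and rinse with water, as ethanol won't destroy DNA. Include a field blank, an extraction blank per batch and a library blank. If TEM matters to the study, extract spare filters or fresh samples this way and run a blaTEM qPCR before paying for more sequencing, with no-template controls to reveal any background in the master mix.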